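A mutation that supposedly abolishes a function may leave enough behind to matter. Take the light-sensing protein domain AsLOV2. Its C450A mutant is called insensitive, yet hours of blue light can switch off bacterial gene regulators that carry it, probably through another reaction of its pigment. Given time, a remnant can produce a large response.

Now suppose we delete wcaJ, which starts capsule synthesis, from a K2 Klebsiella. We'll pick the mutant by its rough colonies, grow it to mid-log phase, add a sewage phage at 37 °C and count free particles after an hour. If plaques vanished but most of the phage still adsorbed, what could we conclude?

Again, we're trusting one mutation to give us zero, and a long exposure lets anything left over add up. For hours of light, read an hour of collisions with phage. For the surviving light response, read leftover polysaccharide. We would overestimate capsule-independent binding, and might announce a second receptor that doesn't exist.

So we couldn't conclude much yet. A rough, plaque-resistant mutant, even ΔwcaJ, can keep very large polysaccharide and adsorb most of the phage in an hour, probably through that material, while an equally rough mutant binds almost none. Labs differ on this, so check your strain. Compare at least two different capsule mutants at 10 and 60 minutes, beside a wild-type control stopped before progeny phage emerge. Run their extracted polysaccharide on a gel, stain with alcian blue, and look above 250 kDa. Another receptor becomes plausible if binding persists where you detect no polymer.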